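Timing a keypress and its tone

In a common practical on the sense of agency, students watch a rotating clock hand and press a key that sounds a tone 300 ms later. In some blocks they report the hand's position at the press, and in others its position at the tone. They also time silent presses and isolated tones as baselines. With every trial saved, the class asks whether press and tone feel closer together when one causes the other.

Baseline-corrected means cannot settle this. Occasionally reporting the wrong event moves both means inward by roughly the error rate times the delay, so 5% errors here mimic 15 ms of binding per event.

Instead, fit each person's untrimmed reports, timed from the press. Fix normal densities fA (press) and fO (tone) from baseline means and variances, adding 300 ms for the tone. Fit (1 − p)fA + p·fO to press reports and the reverse to tone reports, sharing error rate p. Before claiming a perceptual change, compare AIC against a null model (p = 0) and causal-inference models, which integrate events that seem causally linked.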